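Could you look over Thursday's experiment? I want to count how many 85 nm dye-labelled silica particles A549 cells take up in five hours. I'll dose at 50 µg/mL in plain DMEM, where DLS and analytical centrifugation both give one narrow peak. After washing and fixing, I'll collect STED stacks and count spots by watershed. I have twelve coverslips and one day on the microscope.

Make one change: dilute the stock freshly into DMEM containing 10% fetal bovine serum. Without serum, silica can form micrometre-sized agglomerates on cell membranes, which your narrow peaks cannot rule out because they describe only the suspension. These clumps saturate the detector, turning down the excitation loses single particles, and watershed finds no intensity dips to cut along. Before your microscope day, expose and image one coverslip. Proceed if you see discrete spots without large surface clumps, and otherwise lower the dose. Report your counts as uptake with serum.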